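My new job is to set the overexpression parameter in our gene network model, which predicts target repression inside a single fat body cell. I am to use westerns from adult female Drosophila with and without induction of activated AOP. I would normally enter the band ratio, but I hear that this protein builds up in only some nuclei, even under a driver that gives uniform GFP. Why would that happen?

My best bet is that cells differ in how they express the construct or process the protein, with an outside chance that the driver flickers and GFP lasts long enough to conceal it. The behaviour itself is clear: about a quarter of nuclei become strongly positive while bulk RNA and protein rise sharply.

Entering the band ratio could therefore have me simulating a cell that scarcely exists. What I need most is an AOP stain on several flies from each western condition. I'll outline nuclei using DAPI, compare the intensity distributions, and see how stable the responding fraction, f, is across cutoffs.

From the band ratio B, I can try R = 1 + (B − 1)/f for the responders. That assumes comparable sizes and baselines, and no change in the dim cells, so I'll accept it only if whole-cell brightness relative to controls agrees.

I'll request the stain first. If it confirms a split, I'll simulate the two populations separately and weight their outputs by f and 1 − f.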